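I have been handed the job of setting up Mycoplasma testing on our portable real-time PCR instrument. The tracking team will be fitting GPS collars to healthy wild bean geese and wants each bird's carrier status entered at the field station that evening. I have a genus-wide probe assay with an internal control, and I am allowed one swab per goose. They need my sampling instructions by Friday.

My instinct is to swab the throat while someone holds the head for collaring. But a different instrument still detects only what the swab collects, and geese harbour mycoplasmas mainly around the cloaca, even when wild and well. I could get a few percent positive from throats where cloacal samples would flag most birds. I will therefore specify a synthetic swab, turned gently against the cloacal lining 1–2 cm in. Evidence from live geese is scant, so I will request permission to sample both sites in a subset and count the birds positive at just one.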